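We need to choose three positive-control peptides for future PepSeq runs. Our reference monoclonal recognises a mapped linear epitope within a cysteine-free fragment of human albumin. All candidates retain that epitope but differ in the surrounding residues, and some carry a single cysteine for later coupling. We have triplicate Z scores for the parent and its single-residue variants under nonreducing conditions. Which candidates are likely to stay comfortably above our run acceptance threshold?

Favour cysteine-free candidates whose exact sequences have already enriched strongly. The reason follows from how the score arises.

Barcode counts reflect how much peptide is recovered, and Z expresses that recovery relative to background. Recovery depends on the whole peptide, so with the epitope intact we can write candidate Z = parent Z × r, where r describes the flanking change.

Neutral flanks would give r = 1, and an avidity gain from cysteine-linked dimers would give r above 1. In this assay, however, a lone cysteine tends to give r below 1 even far from the epitope. Estimate it as the median of variant Z / parent Z over your flanking cysteine variants. Multiply by parent Z to forecast an untested cysteine candidate, and compare that with your threshold. Support for this penalty is limited, so check that your ratios mostly fall below 1.

Other flanking changes push r substantially either way, with no dependable ranking by amino acid. Use their spread as your uncertainty, and run any untested finalist before adopting it.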